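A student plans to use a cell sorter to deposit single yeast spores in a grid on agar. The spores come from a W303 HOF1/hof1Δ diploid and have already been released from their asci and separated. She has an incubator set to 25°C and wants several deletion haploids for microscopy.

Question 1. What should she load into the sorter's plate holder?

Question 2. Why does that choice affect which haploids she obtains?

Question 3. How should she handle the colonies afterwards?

Answer 1. She should load synthetic complete glucose plates, fully supplemented and nonselective, so that the spores land directly on them.

Answer 2. The temperature this mutant tolerates depends on its medium. At 25°C, W303 hof1Δ spores die on the customary rich YPD, while most form colonies on synthetic medium. Sorting onto YPD would leave her with wild-type haploids.

Answer 3. She should patch, genotype and grow them on synthetic medium at 25°C, then promptly freeze several small, confirmed mutants. Rich medium remains harmful long after the spores have germinated.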